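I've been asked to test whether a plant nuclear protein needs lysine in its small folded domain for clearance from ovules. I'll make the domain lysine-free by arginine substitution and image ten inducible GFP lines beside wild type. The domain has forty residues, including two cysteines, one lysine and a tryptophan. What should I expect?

Stripping a whole domain sounds like a test in which several changes could hide each other's effects. In a plant linker histone, a block mutant can clear normally although one of its substitutions alone stabilises it, perhaps because the others make the protein unstable.

That requires other substitutions, and this domain has only one lysine. My block is already a single-site mutant, with nothing to subdivide. I'll build it as planned and score stage-matched cells as usual. If clearance requires that lysine, I expect persistence across independent lines. If the mutant behaves like wild type, I'll report that replacing this lysine alone doesn't prevent clearance.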